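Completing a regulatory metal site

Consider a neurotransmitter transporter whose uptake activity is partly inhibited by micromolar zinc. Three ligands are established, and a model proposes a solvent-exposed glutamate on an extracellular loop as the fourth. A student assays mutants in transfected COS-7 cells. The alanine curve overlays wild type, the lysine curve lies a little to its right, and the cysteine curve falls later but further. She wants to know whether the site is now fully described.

It is tempting to count two altered curves against one unchanged curve. Yet lysine can exert electrostatic effects at a distance, and cysteine can make a contact absent from the native protein. Either may therefore change inhibition on a wrongly modelled loop. Alanine asks more directly whether the side chain is needed, and here it is not. The contact is in doubt, though not disproved, because some sites survive the loss of one ligand.

A sound investigation begins by mapping every candidate in models of the different conformations, noting its domain and exposure to water.

Wherever alanine is silent, examine a substitution series. Lysine tests repulsion, unless it turns into solvent. Cysteine imposes stricter coordination geometry and may change what bound zinc does. Exchanging glutamate and aspartate tests length. Bulky histidine may prevent delivery to the surface. Exclude mutants with inadequate surface expression or activity.

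Next, titrate from submicromolar to millimolar zinc, including wild type and a mutant missing an essential ligand. The latter defines background inhibition. Compare a single-component fit with

v/v0 = f/(1 + [Zn]/K1) + (1 − f)/(1 + [Zn]/K2),

where v/v0 is activity relative to that without zinc, K1 and K2 are the high- and low-affinity IC50 values, and f is the high-affinity fraction. Give both K1 and f, because inhibition can become less potent yet more complete. A single component may reflect a lost site or total inhibition through it, and the background control separates these. An IC50 is not a binding constant.

The most important step is to look beyond the favoured residue. Question the loop, mutate rival candidates and seek a zinc-bound structure. Run simulations without imposed zinc bonds first, since enforced geometry cannot validate itself. Even a stable pose is not proof.

The evidence for this reasoning is limited and differs among laboratories, and buried or catalytic sites may behave otherwise. Check it by comparing the candidates' structural distances to zinc with their mutant curves.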